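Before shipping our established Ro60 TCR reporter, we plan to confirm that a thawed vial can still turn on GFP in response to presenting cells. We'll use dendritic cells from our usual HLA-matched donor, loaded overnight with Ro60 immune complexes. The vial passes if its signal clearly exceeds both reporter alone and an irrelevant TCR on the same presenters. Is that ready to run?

You're supplying a protein that the cells also make, and an existing stock can hide the effect of a fresh dose. A binding protein can similarly seem indifferent to its ligand, probably because it was purified with ligand aboard. Dendritic cells may indeed present their own Ro60, causing a good TCR to fail a comparison of loaded with unloaded cells.

That error, however, needs a decision that rests on what the added protein contributes. Yours rests only on whether the reporter still signals. Peptide from either source would demonstrate that, and the dendritic cells' Ro60 can't raise either control, since one lacks presenters and the other lacks the receptor. Run it as written, and ship if it passes.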